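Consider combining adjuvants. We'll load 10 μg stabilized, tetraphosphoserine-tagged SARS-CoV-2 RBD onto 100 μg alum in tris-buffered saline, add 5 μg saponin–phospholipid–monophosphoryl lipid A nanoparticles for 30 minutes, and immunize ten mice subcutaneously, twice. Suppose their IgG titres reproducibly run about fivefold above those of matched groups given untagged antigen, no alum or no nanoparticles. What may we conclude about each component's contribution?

Each comparison removes one feature while keeping the others, so we can ask what that feature adds to the rest of the formulation. The untagged group tells us that the tag helps when both adjuvants are present. The group without alum tells us that alum helps even when nanoparticles are supplied, and the group without nanoparticles tells us that they improve on alum-anchored antigen alone.

We might wonder whether the nanoparticles' phosphate-containing lipids displace the antigen from alum during mixing. However, the tag binds through several phosphates at once, and the lipids are few and largely held within particles. Extensive displacement would also tend to erase the tag's advantage, which we find to be fivefold, so it does not alter our reading.

The pattern fits the tag and alum working together to retain antigen and display it multivalently, while saponin and monophosphoryl lipid A supply additional innate stimulation. Because removing either the tag or the alum abolishes the same anchoring, we should not multiply the three effects as though they were independent. A formal claim of synergy would need the remaining combinations.

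We may conclude that the tag, the alum and the nanoparticles each contribute, and that all three are needed for the full IgG response at these doses and on this schedule. Omitting any one lowers the titre to about a fifth.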